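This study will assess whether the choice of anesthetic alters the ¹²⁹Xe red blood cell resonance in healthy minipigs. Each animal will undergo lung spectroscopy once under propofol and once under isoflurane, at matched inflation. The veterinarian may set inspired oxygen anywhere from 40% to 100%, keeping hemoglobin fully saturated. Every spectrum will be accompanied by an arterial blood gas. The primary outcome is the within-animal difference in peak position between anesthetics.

We will fit shift = animal intercept + anesthetic effect + slope × arterial oxygen pressure. Adjusting for saturation would be inadequate because, unlike the human shift, the porcine shift decreases with oxygenation and seemingly continues past saturation. Oxygen settings alone could thus mimic an anesthetic effect of about 2 ppm. We will repeat the model on the separation from the membrane peak, which oxygen should leave in place. Since support for the expected slope is limited, we will estimate it in these minipigs by adding scans at several oxygen levels under one anesthetic.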